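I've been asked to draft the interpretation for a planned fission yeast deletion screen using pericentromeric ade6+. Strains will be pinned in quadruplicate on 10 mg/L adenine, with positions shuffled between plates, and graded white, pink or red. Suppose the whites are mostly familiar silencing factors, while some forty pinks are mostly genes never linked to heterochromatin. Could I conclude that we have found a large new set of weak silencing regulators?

Edge effects would be anyone's first objection, but shuffling the positions deals with those.

What bothers me is lending the credibility of an assay's extremes to its middle. A modest change in a downstream trait can have many origins, and unrelated ones will look like discoveries precisely because nobody has linked them to the process.

Our pinks could be just that. Many deletions probably alter pigmentation without touching silencing, although this hasn't been tested. Some pinks may be real, but calling them all regulators would probably overstate the number badly.

The evidence is slim, but colour and adenine-free growth do about equally well on strong defects, whereas intermediate growth is roughly four times as rich in known silencing genes as intermediate colour. I'll therefore propose pinning the whole library on PMG without adenine for about five days at 32°C, with wild type and sir2Δ as guides. From four growth classes we'll keep the strongest two, including any that stay red and adding none just for being pink. I'll reserve the word "regulator" for PCR-verified deletions that at least double native centromeric transcripts.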